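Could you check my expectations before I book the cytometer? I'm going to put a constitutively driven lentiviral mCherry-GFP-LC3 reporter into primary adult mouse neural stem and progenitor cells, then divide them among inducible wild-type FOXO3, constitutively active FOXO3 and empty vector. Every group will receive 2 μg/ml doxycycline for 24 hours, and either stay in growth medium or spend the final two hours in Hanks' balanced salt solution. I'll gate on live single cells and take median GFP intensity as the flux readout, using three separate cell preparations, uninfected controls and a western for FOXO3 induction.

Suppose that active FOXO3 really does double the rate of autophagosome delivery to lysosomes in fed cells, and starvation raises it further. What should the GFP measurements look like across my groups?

Let's follow the reporter. It is made continuously, and its GFP is quenched when it reaches an acidic lysosome, while mCherry persists. Faster delivery therefore lowers whole-cell GFP, even if microscopy shows more puncta.

How far should it fall? At steady state, GFP is synthesis divided by total loss. Doubling delivery halves it only if autophagy accounts for all that loss. If autophagy accounts for half, we get roughly a one-third drop, and somewhat less if induction takes much of the 24 hours.

Could reporter abundance mislead us? Splitting one transduced population matches starting expression, and every group gets doxycycline. FOXO3 could alter synthesis or slow division, but slower dilution takes time to accumulate and would need to offset the entire extra lysosomal loss to erase the drop. That seems less likely than a change in its size, and we can check using mCherry from the same cells.

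So we expect the highest median GFP in fed empty-vector cells, a clear drop with active FOXO3, and wild-type probably in between or near the control, because growth factors restrain it. Starvation should lower each group further, with starved active FOXO3 lowest or near it. The mCherry-to-GFP ratio should rise correspondingly.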